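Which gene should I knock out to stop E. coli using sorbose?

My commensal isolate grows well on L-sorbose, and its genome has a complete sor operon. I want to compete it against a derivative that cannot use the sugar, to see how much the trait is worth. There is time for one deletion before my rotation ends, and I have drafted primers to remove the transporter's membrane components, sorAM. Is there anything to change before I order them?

Best answer: You could end up calling sorbose worthless because both competitors were eating it. A sorAM mutant can still grow on sorbose, probably because other phosphotransferase systems admit it. Delete sorE in frame instead. Its product, sorbose-1-phosphate reductase, is needed whichever of those systems imports the sugar.

The evidence across strains is thin, so check yours. Incubate washed cells with sorbose as sole carbon source for about 72 hours, beside parent and no-carbon controls. Confirm normal growth on glucose and rescue by supplied sorE.

The enzyme block may make sorbose inhibitory, plausibly through trapped sugar phosphate, so measure that separately. Grow each strain in broth and divide its growth curve area with sorbose by its area without. Allowing for replicate scatter, a mutant value near one suggests a clean block, a higher one residual use, and a lower one inhibition. If it is inhibited, seek a harmless dose that still helps the parent.

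Then compete them with and without sorbose. If inhibition remains, report the disadvantage as lost nutrition plus sensitivity.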